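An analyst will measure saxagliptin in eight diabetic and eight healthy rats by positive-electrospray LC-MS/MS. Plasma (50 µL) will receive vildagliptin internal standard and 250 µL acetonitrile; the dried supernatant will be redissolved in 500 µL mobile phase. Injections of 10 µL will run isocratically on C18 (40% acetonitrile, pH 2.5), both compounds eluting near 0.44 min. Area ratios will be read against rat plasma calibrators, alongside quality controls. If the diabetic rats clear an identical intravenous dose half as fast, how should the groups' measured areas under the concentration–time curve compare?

Since area under the curve equals intravenous dose divided by clearance, I start from a twofold difference and ask whether any step treats diabetic plasma differently.

Acetonitrile removes protein and releases bound drug, including drug held by DPP-4, but leaves glucose, salts and some lipids. At 0.44 minutes the C18 column is probably retaining very little, so these polar leftovers can enter the electrospray with saxagliptin. Diabetic plasma could suppress the signal more than the calibrator plasma does, and ordinary quality controls would miss that. However, each injection contains only about 1 µL of plasma, and vildagliptin is a similar adamantyl amine eluting at the same moment. Only unequal suppression of the two changes the ratio. Erasing the difference would require that ratio to halve in diabetic samples, whereas I would roughly expect a shift of 10–15% or less.

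Drying concentrates the drug with glucose, which can react with amines, and warmth can encourage saxagliptin to cyclise. But its amine is hindered, gentle evaporation is brief, and the calibrators share any ordinary cyclisation loss. The acidic mobile phase then protonates the amine, slowing both reactions and keeping the compounds dissolved rather than on the tube wall. The internal standard goes in after sampling, so it cannot affect clearance, and its mass is distinct from saxagliptin's.

I expect the diabetic rats' measured area to be about twice that of the healthy rats, provided sampling adequately covers their longer tail. Spiking a few diabetic blank plasmas would be a cheap confirmation that the area ratios match.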